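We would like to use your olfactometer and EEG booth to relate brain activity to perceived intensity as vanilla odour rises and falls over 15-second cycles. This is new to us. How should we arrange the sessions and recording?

I'd run one session of about two hours, including setup, with 16 two-minute trials of eight cycles each. Leave at least a minute of clean air between trials to limit adaptation. Interleave eight trials with continuous dial ratings and eight without, because rating can add EEG activity locked to the odour cycle. Add four odourless trials with identical valve switching, and pilot on three or four people first, since olfactory responses are weak.

Use vanillin, which barely stimulates the trigeminal nerve, and screen for normal smell and blocked noses. Vary its dilution at constant total flow, typically 6 to 8 litres per minute into one nostril, near body temperature and 80 percent humidity. Vanillin clings to tubing, so use short PTFE lines. Check the delay and waveform at the nosepiece with a photoionisation detector, using a tracer if necessary, and confirm that pilot ratings fall in each trough.

Breathing is the main trap, because it alters both odour delivery and EEG, and people may synchronise it with the cycle. Teach mouth breathing with the soft palate closed, checking that a mirror under the nose stays clear, and record a respiration belt throughout.

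Record 32 or 64 channels plus eye electrodes at about 500 Hz, with the dial and cycle triggers on the same clock. Your signal is at 0.067 Hz, so use DC coupling and a high-pass no higher than 0.01 Hz. Keep the booth cool to reduce sweat drift, and mask the valves with noise.

For analysis, drop each trial's first cycle, average the remaining 105 seconds within conditions, and compare the amplitude at 0.067 Hz with neighbouring bins and equal numbers of odourless trials. The harmonics at 0.133 and 0.2 Hz may come from rating itself, so include them only if they persist without the dial, and measure them in those trials. Relate response size to the rating swing across trials, since any two waveforms sharing a cycle can correlate. If pilot ratings flatten, shorten the trials. If ratings track but the EEG shows nothing, try 200 ms pulses at three concentrations, about 30 seconds apart.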